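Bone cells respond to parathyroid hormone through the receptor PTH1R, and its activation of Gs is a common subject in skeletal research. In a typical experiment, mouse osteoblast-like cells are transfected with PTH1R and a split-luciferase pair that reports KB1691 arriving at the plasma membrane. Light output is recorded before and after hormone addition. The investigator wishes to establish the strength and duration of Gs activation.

Total recruitment can overstate Gs activity, because PTH1R also couples to Gq/11, whose activation can recruit KB1691. The cells should therefore receive the Gq/11 inhibitor YM-254890 (1 µM) for 30 minutes at 37°C and remain in it until recording ends. Express each trace relative to its baseline and subtract the inhibitor-treated vehicle trace. The remainder is taken as the Gs response.

This sensor behavior is established only for other receptors in HEK293 cells, so run a parallel DMSO pretreatment. Omit the inhibitor only if the two time courses coincide.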